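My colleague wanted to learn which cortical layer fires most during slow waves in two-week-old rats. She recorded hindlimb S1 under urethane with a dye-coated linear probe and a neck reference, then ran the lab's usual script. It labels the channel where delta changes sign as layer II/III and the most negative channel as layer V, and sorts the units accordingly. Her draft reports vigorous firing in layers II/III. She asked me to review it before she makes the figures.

The units need relabelling before that conclusion can stand, because the script assumes an adult voltage profile. Adult delta reverses near 400 µm, but at days 14–16 the change is gradual and lies around 750–900 µm, in layers IV–V. The greatest negativity is in layer VI. Her supposed layer II/III cells are therefore probably middle-layer cells, and her layer V group probably includes layer VI.

Scaling for a smaller brain would not help. Layer thickness is already close to adult, and the difference arises because immature middle-layer currents leave a deep generator dominant.

She should assign layers from the dye tracks, dividing histological depths by the square root of the ratio of processed to original section area. Next she should plot mean squared voltage at 0.5–3 Hz against depth from the pia, find the trough and confirm opposite polarity across it. Its median and spread across pups will show whether it is a usable marker, which matters because the expected depths rest on few animals. She can then recalculate firing by layer.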